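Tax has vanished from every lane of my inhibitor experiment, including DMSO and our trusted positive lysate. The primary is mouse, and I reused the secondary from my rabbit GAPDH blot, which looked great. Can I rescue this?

Yes, almost certainly. The secondary from your rabbit GAPDH blot is anti-rabbit, so it won't detect a mouse primary, which explains why even the positive lysate is blank. Tax should still be on the membrane, and you don't need to strip it.

1. Wash the membrane three times for five minutes in TBST. If it is PVDF and has dried, rewet it briefly in methanol and rinse in water first.
2. Block for 30 minutes in 5% milk in TBST.
3. If the membrane has stayed wet and cold, the primary is probably still bound. If it has dried, been stripped or sat for days, reapply the Tax antibody overnight at 4°C and wash.
4. Add fresh anti-mouse secondary for an hour at room temperature, typically at 1:5,000 for HRP. Leave out azide, which inhibits the enzyme.
5. Wash three times for ten minutes and develop, taking short and long exposures.

Look for Tax at about 40 kDa in the positive lane. If GAPDH was probed on this same membrane, its band at about 36 kDa could crowd Tax, in which case strip and reprobe or use a separate fluorescent channel.

Should the positive control stay blank, check transfer with Ponceau and repeat with fresh primary.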